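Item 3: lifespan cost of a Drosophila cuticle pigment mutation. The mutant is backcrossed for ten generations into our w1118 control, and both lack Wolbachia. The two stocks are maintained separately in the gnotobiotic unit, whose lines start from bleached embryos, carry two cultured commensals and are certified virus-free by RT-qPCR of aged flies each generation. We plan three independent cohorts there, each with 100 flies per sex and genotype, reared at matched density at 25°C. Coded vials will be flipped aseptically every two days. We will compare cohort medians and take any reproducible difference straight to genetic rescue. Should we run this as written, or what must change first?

Comparing survival between two fly stocks isolates a mutation's effect only if little else is inherited along with it. My first thought is genetic background, but ten backcrosses into the actual control remove nearly all unlinked donor material. Flanking variants can remain, and separate stocks can drift, yet genetic rescue is already the next step and tests exactly those explanations.

Separate maintenance also lets stocks acquire their own infections. A persistent enteric virus or a different gut community could shorten life in every cohort and look convincingly genetic. Here, though, bleaching clears surface-transmitted agents, both stocks receive the same two commensals, and neither carries Wolbachia. Testing aged flies each generation addresses viruses that survive bleaching or arrive later, and aseptic flipping protects that status during the assay. I have no concrete reason to suspect a hidden infection. If the mutation changes how flies handle the commensals, that is part of its effect under these conditions.

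Could the handling create a difference? Matched density deals with larval crowding, temperature is shared, and fresh food every two days limits deaths from deteriorating medium. Pigmentation may reveal genotype despite the codes, but scoring death leaves little room for judgement. Pigment genes can also affect dopamine metabolism or water loss, although those would be mechanisms of a lifespan cost, so they would not invalidate it.

As for numbers, 100 flies per sex and genotype should give reasonably stable medians, and three independent cohorts will expose a difference peculiar to one batch. A very small cost could escape notice, but the design suits finding an effect worth rescuing.

I would run this as written and take any reproducible difference to genetic rescue. I am confident that the design is sound for that purpose.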